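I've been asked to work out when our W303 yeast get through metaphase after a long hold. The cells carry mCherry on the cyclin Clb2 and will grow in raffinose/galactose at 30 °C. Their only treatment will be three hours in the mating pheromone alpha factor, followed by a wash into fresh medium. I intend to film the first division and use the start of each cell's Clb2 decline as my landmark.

Three hours of arrest, a wash and a cyclin trace remind me of nocodazole release. When W303 cells in this medium come out of three hours in that microtubule poison, over half of those that fully degrade Clb2 start while the checkpoint protein Mad2 still forms foci, the usual indication of unattached chromosomes. There I would need Mad2 in the same movie before claiming reattachment.

But what is holding my cells? Alpha factor stops them in G1, before they build a mitotic spindle, and it doesn't depolymerize microtubules. After the wash they will assemble a spindle in the ordinary way. They won't spend hours in mitosis with their attachments stripped, so I have no recovery from spindle damage to verify. The decline will tell me when APC/C, the enzyme that triggers cyclin destruction, starts acting on Clb2, which is the landmark I want.

I'll subtract background, smooth each trace and record the start of the sustained fall relative to the wash. Cells that never degrade Clb2, or only partly do so, get separate counts. I'm booking the microscope for the strain as it is.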